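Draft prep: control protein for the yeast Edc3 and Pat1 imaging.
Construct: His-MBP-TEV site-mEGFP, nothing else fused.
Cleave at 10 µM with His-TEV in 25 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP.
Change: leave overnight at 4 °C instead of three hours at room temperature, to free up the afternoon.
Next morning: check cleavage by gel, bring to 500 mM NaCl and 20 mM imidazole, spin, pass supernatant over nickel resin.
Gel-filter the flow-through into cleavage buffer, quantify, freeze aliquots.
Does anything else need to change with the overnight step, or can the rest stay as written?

Moving to 4 °C slows TEV by a few fold, but overnight gives it roughly five times as long, so you should end up with comparable cleavage. The protease works well in the cold, and HEPES at pH 7.5 with 150 mM NaCl suits it. TCEP will keep its catalytic cysteine reduced for that long, and your morning gel already shows whether the reaction finished.

The main worry with a longer incubation is what the released protein does while it sits. If this were an Edc3 or Pat1 fusion, losing MBP in cold buffer at moderate salt could allow condensation or aggregation, and the spin might then remove your product. Here, though, the product is mEGFP alone. It is compact, very soluble and engineered to stay monomeric, and 10 µM is a low concentration for it. Its folded barrel also resists proteolysis, so the extra hours give little reason to expect clipping, particularly in the cold.

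Downstream, the mixture reaching the resin is essentially the same as before. His-MBP, His-TEV and any uncleaved fusion should bind, while free mEGFP flows through. The 500 mM NaCl and 20 mM imidazole discourage nonspecific sticking, and 0.5 mM TCEP is compatible with nickel resin. Because uncleaved material carries the tag, slightly incomplete digestion would mostly cost you a little yield. The spin takes out any protease that has precipitated overnight, and gel filtration removes the imidazole and returns the salt to 150 mM before you quantify and freeze.

As for its role as an imaging control, the temperature at which the tag came off should leave no lasting mark on folded mEGFP, and its final buffer is unchanged. Switch to the overnight cleavage and keep the rest as written.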